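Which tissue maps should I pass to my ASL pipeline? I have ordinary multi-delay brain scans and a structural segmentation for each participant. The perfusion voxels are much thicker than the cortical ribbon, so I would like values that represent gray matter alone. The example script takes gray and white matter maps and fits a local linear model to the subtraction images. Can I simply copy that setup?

Pass the cerebrospinal fluid (CSF) map too. The script treats CSF as silent, yet at everyday timings its difference signal can reach a tenth of gray matter's. With nowhere else to go, that signal mostly lands in your gray matter estimate. Expect an excess near 10% in cortex, or near 30% in the choroid plexus.

Put all three maps in ASL space and remove the fitted arterial component from the data. For each 5×5 window and delay, build a 25×3 matrix P of fractions and a vector y of difference values. Solve y = Pm by least squares, and fit your kinetic model to the gray matter entry of m across delays.

Discard the CSF entry. Arteries travel through the sulci and contribute to it, which rules it out as a reading of blood–CSF exchange.

The accuracy argument rests on simple simulations, so run the original script alongside. The versions should nearly agree in voxels above 90% gray matter and separate near fluid spaces.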